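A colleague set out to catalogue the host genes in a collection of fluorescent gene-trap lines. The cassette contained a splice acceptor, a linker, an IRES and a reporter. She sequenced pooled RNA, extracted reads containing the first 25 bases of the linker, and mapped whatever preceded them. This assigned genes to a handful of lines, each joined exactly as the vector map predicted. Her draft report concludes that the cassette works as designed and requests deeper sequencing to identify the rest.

The conclusion does not follow, because the search could recover only transcripts that kept the linker. A cryptic acceptor close to the reporter can remove both linker and IRES without abolishing fluorescence. Her hits might be minor isoforms, and extra depth would not make this query find the others. She should first reanalyse the existing reads as follows.

1. Above all, replace the query with the first bases of the reporter's coding sequence, since every transcript responsible for fluorescence carries that coding sequence. Use enough bases to have no genomic match, and avoid stretches common to other fluorescent markers.
2. Search both orientations, and require the mate to match the reporter.
3. Extend upstream from each hit until agreement with the cassette ends. Remove the retained cassette bases and map the host portion.
4. Accept junctions that follow a cassette AG and coincide with a host donor. Allow for unannotated untranslated exons far upstream of coding regions.
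5. Tally the acceptors used, and see whether independent lines agree.
6. Plot coverage along the cassette. Sparse IRES coverage supports a bypass, but the ratio of IRES to reporter reads is not a splicing frequency. Length, RNA structure and any IRES-free lines in the pool all distort it, so junction reads carry more weight.
7. Use genomic flanking PCR to establish that each insertion sits downstream of its donor in the proper orientation.

If too little host sequence remains to map, longer reads and smaller pools would be the best use of further funds.

The precedent for this kind of bypass is slim, and her cassette may prove to splice correctly. This analysis can reveal either outcome. If the linker is retained, her original query is reasonable. If the IRES is lost, the report should state the actual acceptor and should not assume that reporter translation is independent of the host reading frame.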